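About 28 nanolitres of tracer, injected into a young mouse's descending nerve tract, labels many cortical neurons projecting there but almost none of the earliest-born group. Assigning all unlabelled neurons to another class can therefore reverse the apparent birth order of the two classes.

In freshly injured mouse hearts, a fluorescent reporter of fibroblast activation leaves most activated cells dark, probably because it trails the activation protein. Comparing bright with dark cells then understates the difference that activation makes.

Each method is credited with a reach that nobody has confirmed cell by cell.

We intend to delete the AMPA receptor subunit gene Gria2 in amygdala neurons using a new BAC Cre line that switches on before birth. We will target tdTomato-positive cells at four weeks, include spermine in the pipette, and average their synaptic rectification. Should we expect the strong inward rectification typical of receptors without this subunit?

Here the assumed reach is that of the deletion. Any red cells that retain the subunit are counted in the wrong class, like the untraced neurons and dark fibroblasts. The mean would be intermediate, and might be misread as a mild change in every cell.

Whether this line has escapers is unknown, but early onset is no guarantee. With floxed Grin1, Htr3A-Cre eliminates synaptic NMDA current in only about a quarter of labelled hippocampal neurogliaform cells, and half keep NMDA/AMPA ratios above 1. Nkx2.1-Cre gives nearly complete loss with that same allele. Nor can we count on a later date, as we can in the heart, because the Htr3A shortfall persists into the third week.

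1. Establish the rectification range in controls matched for age and lineage.
2. Plot individual mutant cells in a pilot, which should reveal any normal subgroup.
3. Unless loss is uniform, classify every cell by rectification.
4. Test other outcomes against escapers within the same slices.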